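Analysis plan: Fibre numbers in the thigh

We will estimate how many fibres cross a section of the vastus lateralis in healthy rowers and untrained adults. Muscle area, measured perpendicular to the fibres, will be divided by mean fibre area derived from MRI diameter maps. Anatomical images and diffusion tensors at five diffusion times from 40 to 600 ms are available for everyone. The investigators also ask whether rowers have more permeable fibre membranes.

Counts scale with the inverse square of diameter, so the priority is the free diffusivity, D0, used in the random permeable barrier model. Equating it with axial diffusivity would probably set it too high, shrinking diameters and inflating counts.

We will first fit D0, membrane time τ and membrane density ζ freely to each participant's region-averaged radial diffusivity. The cohort ratio of D0 to mean axial diffusivity beyond 50 ms, anticipated near 0.9, will multiply each individual's axial mean to give their fixed D0. Voxel fits will restrict τ around the regional estimates, provisionally to 350–750 ms, and yield diameter as 2√(D0·τ)/ζ.

All counts will be recalculated with D0 shifted by ±10% and checked against regional free fits. Diameter histograms will be compared with random parameter draws, which also produce believable sizes. Without histology, absolute counts will remain provisional, and diameter rankings will carry more weight.

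We will not test the permeability hypothesis. Constrained permeability, √(D0/(4τ)), follows axial diffusivity and our bounds, so a group difference would not demonstrate different membranes.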